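Can a healthy control conceal an effect? Malaria parasites can be engineered so that removing a drug depletes a transport protein. Those kept on the drug grow well, yet may already transport poorly, possibly because expression is incomplete. Whenever both arms have shifted in the expected direction, comparing them understates what matters.

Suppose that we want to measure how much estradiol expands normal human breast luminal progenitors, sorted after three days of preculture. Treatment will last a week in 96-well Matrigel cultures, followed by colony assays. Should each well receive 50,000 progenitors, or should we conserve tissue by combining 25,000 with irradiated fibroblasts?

The second design puts an active ingredient into both arms, where it could pre-empt the response. Its vehicle wells, like the parasites on drug, would look healthy while already shifted, and estradiol would be underrated. Fibroblasts can increase progenitor frequency independently, probably masking the hormone: the gain may be about 13% rather than twofold.

Choose 50,000 progenitors alone, which can hold their frequency for two weeks. Because results vary between laboratories, verify this against the input. Confirm signaling with PGR, GREB1, H19 and ESR1 together at 24 hours, and consider repeating on treatment day seven. PGR is usually induced, but unchanged PGR and TFF1 are insufficient grounds for rejecting a culture.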